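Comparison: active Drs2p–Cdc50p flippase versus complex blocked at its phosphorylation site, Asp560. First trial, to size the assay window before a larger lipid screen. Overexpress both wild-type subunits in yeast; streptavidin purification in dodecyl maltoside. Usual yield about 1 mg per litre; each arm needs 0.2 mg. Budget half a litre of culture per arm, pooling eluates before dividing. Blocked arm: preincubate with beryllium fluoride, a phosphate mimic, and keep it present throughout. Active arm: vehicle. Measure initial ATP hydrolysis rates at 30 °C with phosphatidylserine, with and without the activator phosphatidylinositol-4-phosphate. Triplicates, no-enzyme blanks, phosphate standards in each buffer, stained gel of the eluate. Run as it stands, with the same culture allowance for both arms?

Two half-litres should give me about 1 mg against a need of 0.4 mg, so I could lose half the usual yield and still manage. The block is chemical and applied after pooling, so both arms use the same wild-type protein and neither has a separate expression penalty.

What I actually measure is free phosphate, whatever its source. Spontaneous ATP breakdown and phosphate in the reagents show up in the no-enzyme blanks. Any effect of beryllium fluoride on colour development shows up in the matched standards. Inhibition could wear off on dilution, but the inhibitor stays present, and preincubation lets it occupy Asp560 before ATP arrives.

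A co-purifying ATPase is more serious. Beryllium fluoride inhibits many ATPases, so a contaminant could contribute to active minus blocked, and a clean gel wouldn't exclude a trace of a fast enzyme. But I also have each arm with and without phosphatidylinositol-4-phosphate. Pooling puts the same contaminants in every tube, and I wouldn't expect them to share Drs2p's dependence on that lipid. Activity that is both stimulated by the activator and abolished by the inhibitor is therefore reasonably assigned to the flippase, and that comparison is already in the design.

Could good enzyme give almost no signal? Full-length Drs2p is autoinhibited, and its turnover in detergent may be low. Still, I'm supplying both its transport substrate and its activator, and how much activity they elicit is exactly what this trial is meant to find out. A narrow window would be a useful answer before the screen. Taking initial rates limits the effect of decay at 30 °C.

I see no reason for either arm to need more material. I'll run it as it stands, with half a litre per arm, pooled and then divided.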